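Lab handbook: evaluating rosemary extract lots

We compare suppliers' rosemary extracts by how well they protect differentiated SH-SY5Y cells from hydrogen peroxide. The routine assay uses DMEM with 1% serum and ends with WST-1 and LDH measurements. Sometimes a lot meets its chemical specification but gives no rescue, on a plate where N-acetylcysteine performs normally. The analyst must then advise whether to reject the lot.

Most people first raise the dose or preincubate. However, higher doses may be toxic, and DMEM can hide protection by carnosic acid, a major rosemary antioxidant. N-acetylcysteine protects regardless, so it cannot justify rejection.

1. Move cells one day early into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum, because this can reveal protection without preincubation. Retain DMEM wells for comparison.
2. Determine peroxide sensitivity and extract toxicity in each medium, since both can shift. Include matched injury to equalise the room for rescue.
3. Apply closely spaced dilutions with peroxide for 24 hours, as effective ranges are narrow. Include cell-free wells, because extracts can distort readings.
4. Run 5 µM carnosic acid as a reference. The evidence covers only this compound in one laboratory, so it needs confirming here. If it fails in Neurobasal, check the stock and injury severity.
5. Calculate 100 × (extract with peroxide − peroxide alone) / (vehicle − peroxide alone) per medium, with confidence intervals. Test the extract-by-medium interaction, since separate significance tests cannot establish a difference.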